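To apportion calcium entry among a neuron's channels, physiologists block one type and measure the loss. However, T-type channel blockers also shrink the dendritic voltage spike that opens other types, so the loss probably exaggerates the T-type share.

Similarly, the drug Z-VAD-fmk is used to ask whether infected cells die through their own caspase enzymes. It also inhibits a lethal staphylococcal protease, which may explain some of its protection. Each measurement can pool two effects under one label.

**Exercise**

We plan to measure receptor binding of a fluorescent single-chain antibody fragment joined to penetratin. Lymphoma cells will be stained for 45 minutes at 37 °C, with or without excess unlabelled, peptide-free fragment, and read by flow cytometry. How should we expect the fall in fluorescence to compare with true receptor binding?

**Solution**

Here too, everything an inhibitor removes is assigned to one target. Receptor-independent attachment is the counterpart of the other channels and the bacterial protease. If the competitor reduces it, the fall will overstate receptor binding.

This can happen with nanobody–penetratin conjugates, whose binding to nominally receptor-negative cells is partly blockable by free nanobody. For our fragment it is only a suspicion, but enough that we cannot assume the fall is a lower bound.

Stain a matched receptor knockout identically, with and without competitor. If its fluorescence is unchanged, ordinary subtraction suffices. Otherwise, estimate specific binding by deducting its fall, in linear fluorescence units, from the fall on the parent cells.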